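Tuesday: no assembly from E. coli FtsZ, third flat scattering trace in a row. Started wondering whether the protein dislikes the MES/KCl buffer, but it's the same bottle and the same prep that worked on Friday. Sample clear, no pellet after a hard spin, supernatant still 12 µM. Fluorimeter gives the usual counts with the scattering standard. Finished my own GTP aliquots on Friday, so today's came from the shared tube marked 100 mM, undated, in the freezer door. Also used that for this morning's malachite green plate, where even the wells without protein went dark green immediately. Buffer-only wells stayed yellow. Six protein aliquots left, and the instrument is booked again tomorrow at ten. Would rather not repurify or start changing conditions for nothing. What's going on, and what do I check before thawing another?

The shared GTP has most likely hydrolysed. Green wells without protein, alongside yellow buffer, point to free phosphate in that stock, and the accompanying GDP would inhibit assembly. My FtsZ is still soluble, so there's no reason to repurify or change the buffer.

1. Today, I'll make GTP from fresh powder or get an unopened solution. If using powder, I'll neutralise it to pH 7, check the concentration at 253 nm (13,700 per M per cm) and freeze single-use aliquots at −80 °C.
2. I'll compare old and new stocks by malachite green, without protein, at 10 and 100 µM nucleotide beside phosphate standards. Good GTP should contain a few percent phosphate at most. The shared tube is out either way, and this morning's plate needs repeating.
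3. Tomorrow, I'll thaw one aliquot and repeat Friday's conditions, recording a baseline before adding fresh GTP to 1 mM.

If that trace is flat too, I'll check that magnesium went in (5 to 10 mM) and that the reaction is still near pH 6.5 after GTP addition, before touching the other five aliquots.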